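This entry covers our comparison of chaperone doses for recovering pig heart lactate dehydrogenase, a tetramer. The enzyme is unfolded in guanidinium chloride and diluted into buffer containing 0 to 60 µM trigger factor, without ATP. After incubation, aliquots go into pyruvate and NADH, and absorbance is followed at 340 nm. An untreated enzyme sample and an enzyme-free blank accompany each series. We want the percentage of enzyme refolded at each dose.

1. Run the highest dose first, reading every 10–15 seconds until the trace stops steepening. Allow 30–60 minutes as a first guess. Subunits can be almost folded while on the chaperone but remain inactive until they assemble. Chaperone carried into the cuvette keeps recapturing them, which can delay full activity by ten minutes or more.
2. Use the same enzyme concentration and dilution throughout, because assembly depends on concentration. Make sure pyruvate and NADH outlast the delay, and start reading immediately so that fast samples are captured.
3. Slide a window along each trace, wide enough to smooth noise, and fit the steepest sustained straight stretch. This choice matters most. The delay grows with dose, so initial rates miss progressively more enzyme and can make a helpful chaperone look inhibitory.
4. Calculate yield (%) = 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope), with equal enzyme amounts. This counts subunits ready to assemble as well as finished tetramers.
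5. Report the lag separately, as the time where the fitted line meets the starting absorbance. This keeps slow assembly distinct from poor recovery.
6. Extend any run that is still accelerating. If substrate loss or product buildup intervenes, label the yield a lower bound, because the full rate was never reached.
7. Confirm that the lag grows with chaperone and shrinks with more enzyme at a fixed chaperone ratio. The evidence comes from GAPDH with trigger factor, so our enzyme needs its own check.
8. Confirm that activation in the cuvette is much faster than refolding from denaturant. Otherwise, late slopes may include new folding. Protease resistance can test whether bound subunits are nearly native.
9. Report any remaining decline at high doses, since delayed assembly may not explain all of it.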